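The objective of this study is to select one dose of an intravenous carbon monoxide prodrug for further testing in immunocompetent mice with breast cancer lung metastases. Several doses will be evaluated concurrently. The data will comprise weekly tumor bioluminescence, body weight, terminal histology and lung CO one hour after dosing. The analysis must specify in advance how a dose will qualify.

Conventional selection would require increased tissue CO, but that can exclude an effective dose, as with CO-116 in C57BL/6 mice bearing EO771.lmb metastases. Each dose will therefore be compared with its matched CO-depleted product by fitting ln(signal) = a + b×day + c×treatment + d×day×treatment, using generalized estimating equations clustered by mouse. Lung CO will count as support only if it tracks response across doses. We will advance the lowest tolerated dose with meaningful, histologically confirmed slowing and a 95% confidence interval for d entirely below zero, whether or not CO rises.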